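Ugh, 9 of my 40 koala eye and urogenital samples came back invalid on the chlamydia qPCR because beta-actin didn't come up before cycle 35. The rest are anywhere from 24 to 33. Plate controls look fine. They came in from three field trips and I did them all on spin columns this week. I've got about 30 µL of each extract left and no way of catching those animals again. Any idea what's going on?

Most likely those nine swabs just didn't pick up many cells. Your valid samples already span nine cycles, roughly 500-fold, so the failures look like the tail of very uneven sampling. Next I'd suspect inhibition from mucus, faeces or ethanol carried over from the columns, then degradation in transit. Good plate controls won't rule out any of these.

First, sort all 40 Cts by trip, collector, swab type, body site and extraction batch. A bad trip points to technique, swabs or storage, while a bad batch points to the extraction. Then run the nine for beta-actin neat and at 1:5, using 2 µL per well and including a good sample. Dilution should cost about 2.3 cycles, so a Ct that holds or improves means inhibition. As these are near the detection limit, also spike a little good koala DNA into 2 µL of each extract and into water. A delay of more than a cycle or two against water confirms inhibition.

If they're inhibited, use the dilution, add BSA at about 0.4 µg/µL or try an inhibitor-tolerant master mix. If there's simply little DNA, run duplicates with more template, say 5 to 8 µL in a 25 µL reaction. Concentrating the remainder is a last resort because you'll lose some. If you kept the swab heads, re-extract them with a longer proteinase K digestion and a small, warm elution. Any saved columns are worth eluting again too.

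A convincing, repeatable chlamydia signal still counts as positive despite poor beta-actin, though I wouldn't quantify it. Report negatives that still fail as inconclusive and leave them out of the prevalence denominator. Check those animals' other swabs too, since a positive at either site establishes infection.

For the next trip, use fine flocked swabs, which generally collect and release cells better than cotton. A stiff cytology brush can recover less DNA from the eye despite scraping harder. That may not hold in koalas, so if you're tempted by brushes, first compare beta-actin Cts with one device in each eye of healthy animals. Agree on a set number of firm rotations, freeze promptly and take a spare from each site.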